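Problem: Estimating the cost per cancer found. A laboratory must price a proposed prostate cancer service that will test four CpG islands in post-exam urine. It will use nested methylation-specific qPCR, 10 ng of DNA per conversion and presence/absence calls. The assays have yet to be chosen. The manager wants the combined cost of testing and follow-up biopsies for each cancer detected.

In low-input urine DNA, assays on different regions and strands of one island often detect different patients. Pricing one assay per island overlooks detectable cancers. Plan a forward- and reverse-strand pair on separate regions, accept either signal, and count each island once. This raises island sensitivity, usually at a smaller cost in specificity. The panel-wide benefit is unsettled, so take detection rates from the panel's own calls, with the required island count set to your target specificity. Add the cost of eight assays per man to all resulting biopsies, including false positives, and divide by cancers found.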